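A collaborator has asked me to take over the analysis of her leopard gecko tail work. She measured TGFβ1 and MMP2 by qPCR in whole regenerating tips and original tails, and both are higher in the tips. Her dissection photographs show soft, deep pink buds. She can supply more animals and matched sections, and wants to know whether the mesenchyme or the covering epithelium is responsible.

The pink color catches my eye, because it suggests plenty of blood, and reptile red cells keep their nuclei. Adult newt red cells contain TGFβ1 and metalloprotease transcripts and crowd into blastema vessels. If geckos are similar, her increase could occur with neither proposed tissue changing. Simply peeling off the epithelium would leave the vessels with the mesenchyme and mislead us. I'm extrapolating from one newt species, with mixed results from other groups, so this needs a direct test.

I'll start by measuring both genes in whole blood next to buds and original tail.

If blood expresses them, I need red cells free of leukocytes. For newts, one washes the cells on a 15 µm mesh and centrifuges what stays behind through 30% Ficoll at 100 g for 20 minutes. Gecko cells are smaller, so I'll adapt the separation and judge purity under the microscope. Each preparation also gets a reaction lacking reverse transcriptase, given its genomic DNA.

The sections will carry the most weight. I want in situ hybridization at her sampled stage, since protein may have moved from where it was made. I'll identify vessel walls and red cells explicitly, ask whether positive cells sit in a lumen, and compare against negative controls for autofluorescence. Nuclear staining alone won't separate the candidates.

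I'll also measure adult globin mRNA throughout. Dividing the target-to-globin ratio in purified red cells by the same ratio in tissue approximates their share, provided I use linear quantities and not Ct values. That calculation is unvalidated, and local cells may differ from circulating ones through maturity or wound exposure, so I'll check it against the slides.

Meanwhile I'll tell her we have whole-tissue enrichment, with accumulated red cells as a candidate beside resident cells. I won't call them contamination, since they might be doing something useful.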